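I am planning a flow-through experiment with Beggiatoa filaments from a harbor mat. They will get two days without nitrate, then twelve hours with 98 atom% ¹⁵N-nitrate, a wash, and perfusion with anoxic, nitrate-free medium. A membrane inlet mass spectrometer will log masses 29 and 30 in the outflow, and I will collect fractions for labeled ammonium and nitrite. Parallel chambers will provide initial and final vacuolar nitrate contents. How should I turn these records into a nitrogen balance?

Add one measurement before you begin: the ¹⁵N fraction of the nitrate inside the filaments. Vacuoles may retain harbor nitrate through both starvation and washing. Your content assay will count its disappearance, but your outflow records will follow only the label. With a half-labeled store, half of every product would seem to be missing, however precise the instrument.

1. Harvest at least three portions from each loaded, washed batch just as perfusion starts. Freeze and thaw them repeatedly to release the nitrate, and subtract the contribution of adhering water.

2. Split each extract. Determine total nitrate in one part. In the other, remove existing nitrite, reduce nitrate to nitrite with cadmium, convert that to N₂ with sulfamic acid, and quantify ¹⁵N by isotope ratio mass spectrometry.

3. Calculate f = ¹⁵N-nitrate / total nitrate for each batch. This number scales every yield, and your loading schedule cannot predict it.

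4. For each product, multiply the outflow-minus-inflow concentration of excess ¹⁵N by the flow rate and integrate over time. Add whatever has accumulated in the chamber. For gas, count excess ²⁹N₂ once and excess ³⁰N₂ twice.

5. Divide each total by (f × decrease in total vacuolar nitrate), using the same biomass basis throughout. Include the uncertainty of f in the error estimate.

6. Verify that the feed contains no nitrate, since uptake could change f. If uptake is possible, measure f at several times. Products should emerge as the store falls.

7. Add the corrected ammonium, nitrite, and gas yields. A sum significantly above 100% calls for rechecking the measurements. Only a remainder at this stage supports leakage, assimilation, or another route. Mat bacteria may contribute real sinks, which you should confirm by measuring their products.

Freeze spare starting material as insurance. If you cannot obtain f, present yields based on 98% labeling as lower bounds and show how they change across plausible fractions.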